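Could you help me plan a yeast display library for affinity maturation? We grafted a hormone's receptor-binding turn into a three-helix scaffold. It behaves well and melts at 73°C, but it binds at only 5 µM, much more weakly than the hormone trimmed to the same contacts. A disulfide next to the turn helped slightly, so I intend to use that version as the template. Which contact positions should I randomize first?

Numbers like yours can arise when a well-folded scaffold holds good contacts in the wrong position, so settle the template before randomizing anything. Make a scaffold-only disulfide joining the far ends of the helices entering and leaving the turn, plus another variant tying the turn to helix three. Despite your high melting temperature, the distant bond could reorient those helices, improve affinity over tenfold and overtake your current crosslink. Few data support this, so titrate all three monomers against the uncrosslinked parent. Build the library on whichever has the best affinity and off-rate.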